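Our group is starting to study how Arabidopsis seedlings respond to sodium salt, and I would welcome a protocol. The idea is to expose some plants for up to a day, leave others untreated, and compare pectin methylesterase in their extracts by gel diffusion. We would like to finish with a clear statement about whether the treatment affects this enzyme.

Keep that comparison, but divide each harvest between protein and wall preparations. With 100 mM NaCl, extractable activity stays similar while soluble pectin's de-esterification signal increases, so extracts alone would miss a response.

For the protein work, cast gels of 0.1% highly esterified pectin and 1% agarose in 12.5 mM citric acid and 50 mM Na₂HPO₄, pH 7.0. Supplement half with 100 mM NaCl and half with water. Give both 5 µg of the same untreated extract in equal volumes, alongside boiled extract. After overnight incubation at 37°C and staining, expect substantially larger halos with salt.

For the walls, extract 2–3 mg alcohol-insoluble residue by boiling twice, each for 1 h in 250 µL water. Dot 5 µg sugar from the combined supernatants, including controls de-esterified with Na₂CO₃ at pH 11. Apply 2F4 in 20 mM Tris-HCl, pH 8.2, with 0.5 mM CaCl₂ and 150 mM NaCl, and corroborate with LM18 or JIM5.

Salt may stimulate existing enzyme or simply make de-esterified pectin more extractable. Write separate conclusions for extractable activity, assay salt sensitivity and soluble pectin.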